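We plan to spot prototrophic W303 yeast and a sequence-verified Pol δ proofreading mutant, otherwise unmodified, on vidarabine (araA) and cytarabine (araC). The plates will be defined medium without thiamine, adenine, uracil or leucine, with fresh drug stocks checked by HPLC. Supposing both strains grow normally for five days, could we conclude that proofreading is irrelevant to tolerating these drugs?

Degraded drug is the usual suspect, but your HPLC check covers that. I would look instead at the fact that you supply one molecule while asking about the effects of another, which the cell must make from it. When that conversion is feeble, the target is never challenged, and strains with and without a defence look alike.

Your polymerase meets these drugs only as triphosphates. Equal growth could therefore make you dismiss proofreading when it had almost nothing to remove.

On this medium, yeast takes up enough of both drugs, and its insensitivity comes mainly from poor initial phosphorylation. Integrate human adenosine kinase (ADK) and deoxycytidine kinase (DCK) into both strains; no foreign transporter is needed. Confirm similar expression by blotting, then titrate each drug from around 10–20 μM, keeping a kinase-free control. Look for a dose that spares the engineered parent while inhibiting the engineered mutant.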